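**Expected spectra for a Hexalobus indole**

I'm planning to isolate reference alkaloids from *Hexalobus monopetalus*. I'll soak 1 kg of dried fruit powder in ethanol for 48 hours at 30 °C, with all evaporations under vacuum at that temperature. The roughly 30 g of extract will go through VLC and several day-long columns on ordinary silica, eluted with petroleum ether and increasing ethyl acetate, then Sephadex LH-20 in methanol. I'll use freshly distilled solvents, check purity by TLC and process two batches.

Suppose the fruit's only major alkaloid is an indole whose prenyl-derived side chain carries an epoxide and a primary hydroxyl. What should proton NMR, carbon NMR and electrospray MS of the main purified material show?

Let's first ask whether the molecule survives. Ethyl acetate could acetylate the primary alcohol, but transesterification needs appreciable catalysis. Fresh solvent and ordinary silica at room temperature should give traces at most, and the less polar acetate would separate.

Long silica contact could also open the epoxide. However, epoxy alcohols generally tolerate chromatography, and we use neither added acid nor much heat, so some loss is likelier than wholesale conversion.

We should therefore obtain the intact epoxy alcohol. Roughly, in CDCl3, we expect the indole NH at 8.1 ppm, aromatic protons at 6.5–7.7, CH2OH at 3.5–3.8, the epoxide proton at 3.0–3.4, the ring-attached methylene at 2.8–3.2 and a methyl singlet near 1.4, assuming the usual prenyl connectivity. Carbon NMR should show eight indole carbons at about 102–137 ppm, two epoxide carbons at 58–64, CH2OH near 65 and methyl near 14. Ring opening would move the epoxide carbons to roughly 70–80. Acetate signals near 2.05 and 171 ppm should be absent.

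If that chain is the only substituent, we have C13H15NO2, giving [M+H]+ at m/z 218.12, [M+Na]+ at 240.10 and probably a water-loss ion at 200.11.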